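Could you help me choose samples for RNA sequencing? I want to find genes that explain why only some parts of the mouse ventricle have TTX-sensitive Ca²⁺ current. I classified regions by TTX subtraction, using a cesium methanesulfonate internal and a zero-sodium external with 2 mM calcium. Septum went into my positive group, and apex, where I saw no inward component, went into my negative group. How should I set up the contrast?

Recheck those labels before sequencing, because your negative group is probably positive. Internal Cs⁺ carries outward current through Na⁺ channels. Being TTX-sensitive, that current stays in your subtraction and can completely obscure apical Ca²⁺ influx.

First, swap the cesium for 150 mM N-methyl-D-glucamine, which does not permeate, and avoid potassium and sodium additives. Next, repeat the TTX subtraction in every region under identical conditions. Finally, build your contrast on those current densities, expecting a smaller but real apical current. Even a remaining difference would not by itself establish different channel composition.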